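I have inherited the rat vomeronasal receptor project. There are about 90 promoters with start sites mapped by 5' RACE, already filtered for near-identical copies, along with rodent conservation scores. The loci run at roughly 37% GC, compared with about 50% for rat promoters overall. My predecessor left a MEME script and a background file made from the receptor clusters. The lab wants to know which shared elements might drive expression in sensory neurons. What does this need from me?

That file will make AT-rich words unsurprising, including any that are real binding sites. I need a second run, changing only the background to all rat promoters. Either run could miss something, so both lists go forward. Only then will I ask whether composition explains each hit. I will compare counts with dinucleotide-preserving shuffles, proximal sites with those in the next equal window upstream, and conservation inside sites with that outside, correcting for motif number. The evidence for this approach comes from one family, so I should also check that any established motifs reappear.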